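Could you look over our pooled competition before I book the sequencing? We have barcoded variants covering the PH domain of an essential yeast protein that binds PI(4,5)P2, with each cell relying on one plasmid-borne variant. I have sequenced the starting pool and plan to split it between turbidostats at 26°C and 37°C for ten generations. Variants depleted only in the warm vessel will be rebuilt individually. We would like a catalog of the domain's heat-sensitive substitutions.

Your domain binds a lipid whose level rises with heat, so 37°C may not be your strictest condition. Extra PI(4,5)P2 may compensate for a damaged pocket, and a variant that stalls at 35°C could keep its barcode share at 37°C. You would never rebuild it.

1. Add a 35°C vessel to the initial competition, seeded from the same pool. Keep the other two, and check all three with an independent probe.

2. For each vessel, calculate the change in log2(variant reads/wild-type reads) from the start, divided by the generations elapsed. Do not average the warm vessels.

3. Rebuild variants that are fit at 26°C and depleted in either warm culture, including those that rebound at 37°C.

4. Grow these individually alongside wild type at 26, 30, 35, and 37°C. Confirm any rebound, and assign restrictive temperatures from the poorest growth.

5. List fitness by temperature in the catalog, without interpolating.

Nobody can promise reversals in your protein, since the known examples are few, but comparing the warm vessels will reveal candidates.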